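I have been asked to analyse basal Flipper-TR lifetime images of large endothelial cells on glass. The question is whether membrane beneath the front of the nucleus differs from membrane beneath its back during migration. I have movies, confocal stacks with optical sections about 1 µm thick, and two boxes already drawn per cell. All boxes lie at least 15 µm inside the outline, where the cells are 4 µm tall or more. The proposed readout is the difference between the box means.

I first need to consider which membrane each box contains. Subtracting regions goes wrong on glass when one touches the outer 1–2 µm of the cell. That strip reads high regardless of protrusion, probably because the section includes free membrane, about 0.25 ns above adhered membrane. A thin lamellipodium can carry the mixing farther inward.

These boxes are at least 15 µm from the outline, and the upper surface is several section thicknesses away. Both sample the basal surface without that mixing, so the proposed subtraction is appropriate. I will proceed as follows.

1. I will take the direction of travel from each movie and use it to label the boxes as front and back, since the long axis of a cell need not point where it is going.
2. I will confirm that both boxes are focused on the basal membrane and contain enough photons for a stable lifetime estimate.
3. I will obtain each box's mean lifetime with the same fitting settings throughout the dataset.
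4. I will calculate Δτ = τ(front box) − τ(back box) within each cell. Pairing the values removes differences in overall lifetime between cells.
5. I will plot the individual differences, average them within each independent experiment, and give the overall mean with a confidence interval based on those experiments.
6. I will report Δτ in nanoseconds, together with the size, spacing and position of the boxes.

A positive difference would generally point to higher tension beneath the front of the nucleus. A value near zero would also be plausible this deep in the cell, and would say little about the membrane just behind the leading edge. My conclusion will cover the two locations I was asked about, and the boxes can stay as drawn.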